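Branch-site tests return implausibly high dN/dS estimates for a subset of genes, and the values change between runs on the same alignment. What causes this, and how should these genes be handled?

Usually the data contain too little information to estimate foreground dN/dS. When the selected class has few sites and almost no synonymous change, the likelihood is nearly flat, so runs stop at different values or at codeml's ceiling of 999. The likelihood ratio test can still be valid, but the estimate is not meaningful.

1. Rerun both models from several starting points, varying initial omega in the alternative (say 1.5, 3 and 10). Matching log likelihoods with different omegas indicate a flat surface. Different likelihoods indicate local optima, so keep the best for each model. An alternative scoring below its null has not converged.
2. Inspect the sites driving the signal. Clusters near gaps or sequence ends suggest misalignment, frameshifts or wrong exons. Realign by codon with PRANK or MACSE, mask doubtful stretches and check for paralogues.
3. Check foreground dS. Near zero, add taxa or test a biologically justified group of branches. Well above 1, add relatives to break up the branch.
4. Look for multiple changes within single codons, which can mimic selection, and retest with BUSTED or aBSREL allowing multiple hits.

Retain genes with clean alignments and stable likelihoods, reporting FDR-corrected tests and describing omega as poorly constrained. List those that never converge as unresolved, and keep extreme estimates out of averages.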